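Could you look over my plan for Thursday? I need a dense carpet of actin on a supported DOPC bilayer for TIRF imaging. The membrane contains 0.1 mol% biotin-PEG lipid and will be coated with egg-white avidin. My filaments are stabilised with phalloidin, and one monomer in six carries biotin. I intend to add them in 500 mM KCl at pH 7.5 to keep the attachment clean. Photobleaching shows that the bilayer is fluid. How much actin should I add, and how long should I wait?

The detail that matters most is your pairing of avidin with 500 mM KCl. Avidin has a pI near 10, so at pH 7.5 it is positive and draws negatively charged actin towards its binding pockets. Salt screens that attraction, and biotin's affinity cannot help a filament that never gets close enough. You risk a sparse layer.

Load at 50 mM KCl instead. If you need high salt, use neutravidin, which works at either 50 mm or 1 M. Native streptavidin is another choice at 0.5–1 M, where salt screens its repulsion of actin.

Here is how I would proceed on Thursday.

1. Saturate two bilayers with avidin and wash out the excess. Block one with free biotin as your control, then treat both alike.
2. Using a cut tip, add filaments to about 10–100 nM actin in the chamber. Concentrated additions tend to land as tangles.
3. Wait about ten minutes, then repeat until the density stops rising. Expect two to five additions.
4. Rinse with five to ten chamber volumes of the 50 mM buffer.
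5. Look for stationary lines in TIRF. Check any dots in widefield, because they may be long filaments waving from a single anchor. Hovering over a dense carpet means saturation. Hovering over bare avidin calls for less salt before more actin.
6. Compare the chambers. Avidin can hold actin by charge alone, so a dense carpet does not prove biotin attachment. If the blocked surface keeps many filaments, move to neutravidin.
7. Exchange into your imaging buffer and confirm that the carpet stays.

The evidence for these pairings is largely qualitative, says little about intermediate salt and does not establish biotin specificity. If you want to use avidin above 50 mM, first try a few KCl concentrations, each with a blocked control.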